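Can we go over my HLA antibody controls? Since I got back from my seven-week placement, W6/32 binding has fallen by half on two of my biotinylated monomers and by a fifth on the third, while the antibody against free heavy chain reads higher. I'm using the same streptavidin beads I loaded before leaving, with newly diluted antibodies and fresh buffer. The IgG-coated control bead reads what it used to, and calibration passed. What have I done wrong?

Probably nothing in the run itself. The likeliest explanation is that the monomers have partly unfolded during seven weeks on the beads, assuming they were in the fridge. W6/32 recognises folded class I heavy chain associated with beta-2 microglobulin, so when the peptide and beta-2 microglobulin dissociate, its binding falls and free heavy chain staining rises. Stability depends on the allele and peptide, which explains the unequal losses.

Your unchanged IgG bead and passed calibration argue against a reader or general detection problem. Neither a weak W6/32 dilution nor monomer coming off the beads would explain the higher heavy chain signal.

I'd confirm it with one small comparison. Load fresh beads from untouched frozen aliquots of all three monomers, at your original concentration, and run them beside the old beads with both antibodies and a known positive serum.

- If the fresh beads restore the original pattern, storage on the beads was the problem. Replace all three old sets, including the one that fell by only a fifth.
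- If the fresh beads also show low W6/32 and high heavy chain binding, the monomer stock has probably deteriorated. Check for a freezer problem or repeated thawing, and use another lot or have it refolded.
- If heavy chain binding returns to normal but W6/32 stays low, try another vial of W6/32 and recheck the loading concentration.

Don't use the old beads for samples, and repeat any sera tested on them since your return. Unfolded HLA can both miss real antibodies and give misleading positives through newly exposed epitopes, so a correction factor won't rescue the results.

In future, keep monomers in single-use aliquots at minus 80°C and thaw them on ice. To slow unfolding, try freezing the beads the same way straight after loading, in their usual storage buffer. Antigen-loaded magnetic Luminex beads generally tolerate one thaw, but folded HLA may be less forgiving, so first compare beads frozen overnight with refrigerated ones using both antibodies. If a monomer fails, load only about a week's worth of beads until you know their shelf life, and store them at 4°C in the dark. Either way, tracking the ratio of W6/32 to free heavy chain signal for each monomer will give you an earlier warning than either reading alone.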